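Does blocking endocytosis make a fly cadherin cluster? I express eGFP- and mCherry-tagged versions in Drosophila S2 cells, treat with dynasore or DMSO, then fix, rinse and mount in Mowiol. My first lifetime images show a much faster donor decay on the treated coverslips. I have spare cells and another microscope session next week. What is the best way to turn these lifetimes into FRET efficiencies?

A measured decay contains every photon reaching the detector, whatever emitted it. Dynasore fluoresces green and red, and can outlast fixation, permeabilisation, borohydride and rinsing to spread through the mountant. It can drag eGFP's apparent 2 ns down to roughly 0.7 ns without any clustering. Evidence across protocols is thin, so test yours before converting anything.

Mount empty coverslips, untransfected cells and eGFP-only cells, each with dynasore or DMSO. View both channels unmasked at your usual settings. Glow between cells or a shortened eGFP-only lifetime signals trouble.

Divide the drug-dependent counts in untransfected cells by total counts in expressing cells to get f. False efficiency is about f(1 − τdrug/τD), where τD is the DMSO donor-only lifetime. Unless that is well below your expected effect, switch to dynamin RNAi. A treated donor reference won't rescue you, because f changes with expression and quenching.

With clean samples, use E = 1 − τDA/τD, where τDA is the lifetime with acceptor. Also check acceptor anisotropy under polarised donor excitation: FRET lowers it, whereas immobilised dye can raise it.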